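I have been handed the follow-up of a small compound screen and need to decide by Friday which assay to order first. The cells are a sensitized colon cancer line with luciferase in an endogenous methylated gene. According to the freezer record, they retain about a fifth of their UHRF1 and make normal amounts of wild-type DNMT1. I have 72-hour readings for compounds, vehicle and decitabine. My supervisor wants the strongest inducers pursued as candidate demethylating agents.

These readings arise because UHRF1 guides DNMT1 to newly replicated DNA. With less UHRF1, methylation maintenance has little reserve, so a compound that disrupts it further switches the reporter on more readily.

Should I expect histone-directed compounds to crowd the top of my ranking? That would be a concern with scarce, truncated DNMT1, where EZH2, EED or class I HDAC inhibition can give around tenfold induction or more without removing methylation, probably because repressors are poorly recruited. But my cells have normal DNMT1. With UHRF1 reduction alone, I expect those drugs to have marginal to moderate effects, so the ordinary reading of a strong hit is reasonable.

I will divide each compound's signal by its plate's vehicle signal, confirm that decitabine worked, rank the ratios and retest the leaders. Then I will order promoter bisulfite sequencing of treated and vehicle cells, as I would before calling anything hypomethylating. Experience with UHRF1 reporters is narrow, and that routine check will settle the matter for my locus. We can go ahead as my supervisor proposed.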